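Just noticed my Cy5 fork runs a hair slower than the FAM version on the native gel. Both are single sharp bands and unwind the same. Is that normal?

Yes, that's normal. Cy5 is bulkier and more hydrophobic than FAM, and its common form carries a positive charge whereas FAM is negative, so a small lag on a native gel is expected. With single sharp bands and matching unwinding, there's nothing to fix.

Just give each fork its own intact and boiled markers, since the released strands can also migrate differently, often more noticeably than the forks. Add excess unlabelled copy of the labelled strand before boiling to prevent reannealing. Calculate the fraction unwound within each lane, because raw intensities aren't comparable between dyes.

When scanning Cy5, use Orange G in the loading buffer, as bromophenol blue and xylene cyanol can show up in that channel.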